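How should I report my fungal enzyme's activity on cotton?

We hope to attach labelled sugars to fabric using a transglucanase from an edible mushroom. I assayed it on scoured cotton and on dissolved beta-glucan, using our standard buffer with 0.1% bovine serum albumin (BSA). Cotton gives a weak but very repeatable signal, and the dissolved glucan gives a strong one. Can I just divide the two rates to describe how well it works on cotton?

First find out whether that ratio depends on BSA. At 0.1%, activity on cellulose can be heavily suppressed, probably because enzyme gets stuck on the fibre surface. Around 3% can raise it substantially with little change on dissolved donors. Good repeatability cannot reveal this bias. The evidence comes from one plant enzyme, so check yours as follows, giving priority to the first three steps.

1. Prepare mixes with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA. Assay cotton at a constant loading of about 20 µl per 20 mg.

2. Put the dissolved glucan through the same series. If only cotton benefits, suspect a surface effect. If both do, BSA may be stabilising the enzyme generally.

3. For every concentration, keep enzyme on cotton overnight in a humid container with no acceptor. Elute in buffer for about six hours and assay the eluate on dissolved glucan. Calculate recovery = eluted activity ÷ activity of identically treated enzyme that never met cotton. Better recovery at higher BSA supports sticking as the explanation.

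4. Take your ratio at the lowest BSA level that brings cotton close to its maximum, and quote that level. A ratio that is still moving says little about preference.

5. Examine accessibility separately by titrating both untreated cotton and cotton pretreated with 6 M NaOH, then thoroughly washed. Report both. With paper, the difference can be roughly tenfold. Hemicellulose coatings can also cut activity by half or more.

6. If you try activators, add them on top of high BSA. Otherwise any protein might appear to activate just by occupying the surface.

Hold temperature constant and report it too, since the two donors may have different optima. Your final ratio will describe these assay conditions, and will not establish intrinsic specificity or what the enzyme does in a cell wall.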